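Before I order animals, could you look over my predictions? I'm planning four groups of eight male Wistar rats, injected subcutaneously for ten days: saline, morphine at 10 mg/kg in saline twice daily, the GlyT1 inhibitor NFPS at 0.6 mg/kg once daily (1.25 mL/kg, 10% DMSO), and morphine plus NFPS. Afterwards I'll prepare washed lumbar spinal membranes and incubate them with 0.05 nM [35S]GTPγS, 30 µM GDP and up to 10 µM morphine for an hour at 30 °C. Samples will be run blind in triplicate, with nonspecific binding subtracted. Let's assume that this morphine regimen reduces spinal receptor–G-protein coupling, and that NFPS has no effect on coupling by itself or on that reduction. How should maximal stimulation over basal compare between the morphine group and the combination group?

Your combination group receives DMSO while your morphine group doesn't, so I'd first ask whether the solvent could alter coupling. The dose works out to 0.125 mL/kg of neat DMSO, or about 140 mg/kg daily. DMSO can affect membranes and nociception at high exposures, but this is a small dose given far from the cord, and membrane washing will remove what remains. It would have to cause a lasting change comparable to morphine's to mislead you, which is unlikely. Giving the other groups matching vehicle would be tidy, but I wouldn't expect it to change the result.

Morphine carried over in the tissue could also raise basal binding and shrink stimulation over basal. However, it dissociates readily during washing, and both groups receive the same regimen, so keeping the interval from last dose to collection equal should deal with that. Any NFPS still bound to GlyT1 has no obvious way to affect nucleotide exchange in washed membranes.

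On your assumptions, maximal stimulation over basal should be about the same in the morphine and combination groups. Both should fall below saline by a similar amount, while NFPS alone should match saline.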